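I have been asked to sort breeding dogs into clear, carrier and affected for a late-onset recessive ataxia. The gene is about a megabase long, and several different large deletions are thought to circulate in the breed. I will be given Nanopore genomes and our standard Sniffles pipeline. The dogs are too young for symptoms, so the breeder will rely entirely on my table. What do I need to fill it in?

Ordinarily I would count default calls, but one call can conceal two deleted alleles. At human PRKN, Sniffles' coverage filter can discard the larger of two deletions, and dogs might be no different. After trying a known deletion sample, I will rerun everything with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, verify additions against junction reads, and plot depth across the gene. Unexplained shifts go to optical mapping, especially rises, as large gains can elude tuning and realignment. No dog gets labelled clear or carrier until its calls account for its depth.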